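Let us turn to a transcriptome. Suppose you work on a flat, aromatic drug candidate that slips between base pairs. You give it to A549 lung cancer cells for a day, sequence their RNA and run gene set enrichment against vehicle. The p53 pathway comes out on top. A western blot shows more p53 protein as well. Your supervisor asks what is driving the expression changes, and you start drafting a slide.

A slide reading "p53 drives the response" could credit the wrong cause. Enrichment tells you which genes rose, and those genes can rise for other reasons. Some intercalators dislodge histones and switch on p53 targets without p53, probably because stress promoters hold paused polymerase behind easily displaced nucleosomes. Your blot cannot settle this, since p53 can accumulate without being needed. Would an integrated reporter help? It sits in chromatin too, so it can agree for the same wrong reason.

What settles it is taking p53 away. Sequence matched wild-type and knockout cells, each with vehicle, your candidate and bleomycin. Bleomycin breaks DNA while leaving nucleosomes in place, so it shows you what a p53-dependent response looks like. Compare each treatment with its own genotype's vehicle. If your signature vanishes in the knockout, it depends on p53. If it survives while bleomycin's disappears, there is a p53-independent component, though individual genes may still rely partly on p53.

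The transcriptome evidence for this effect is thin, and laboratories disagree, so run that comparison yourself before assuming either answer.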